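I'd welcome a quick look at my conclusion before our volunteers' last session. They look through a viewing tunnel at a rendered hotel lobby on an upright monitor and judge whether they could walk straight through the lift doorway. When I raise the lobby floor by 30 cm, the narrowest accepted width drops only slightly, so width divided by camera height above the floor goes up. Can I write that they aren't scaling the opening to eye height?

That conclusion could mistake a wrong denominator for failed scaling. Perceived eye level can miss the vanishing point and rise with the floor. After the final trials, keep viewing conditions unchanged and have everyone set a line to apparent eye level six to ten times per scene. Measure h from that scene's doorway base to their mean setting. Calculate H = hD/d, with D the simulated doorway distance and d the screen distance. Compare width/H across floors within participants, and report it beside your geometric ratio, since subjective scaling remains unproven.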